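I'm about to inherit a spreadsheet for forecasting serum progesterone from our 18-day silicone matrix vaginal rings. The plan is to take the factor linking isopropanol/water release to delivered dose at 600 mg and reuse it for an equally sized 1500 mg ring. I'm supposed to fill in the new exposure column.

Copying that factor would inflate the forecast. Between 375 and 1500 mg, these progesterone rings roughly triple their output in solvent, yet give a wearer scarcely any extra.

What I'm missing is the drug left after use. I'll get several rings per loading assayed, with matched wear times and ample drug remaining, and find release by subtraction. If it has plateaued, each loading gets its own adjustment, with its fitted release rates reduced until they reproduce the worn amount. I'll request those assays today and fill in the column from the adjusted curves.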